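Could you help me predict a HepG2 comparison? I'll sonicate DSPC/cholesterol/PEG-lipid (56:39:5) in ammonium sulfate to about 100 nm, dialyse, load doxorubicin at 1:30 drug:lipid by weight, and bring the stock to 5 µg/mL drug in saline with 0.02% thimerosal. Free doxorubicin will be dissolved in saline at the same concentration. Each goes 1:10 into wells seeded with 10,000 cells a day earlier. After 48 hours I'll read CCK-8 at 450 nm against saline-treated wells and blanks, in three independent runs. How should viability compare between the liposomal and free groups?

Both groups get 0.5 µg/mL doxorubicin, or about 0.9 µM. Over 48 hours, free drug at that level should kill or arrest a good fraction of HepG2 cells. Rigid, PEGylated DSPC liposomes release their load slowly and are taken up poorly, so ordinarily they would leave viability higher.

However, only the liposomal stock contains thimerosal. Diluting 0.02% tenfold gives 20 µg/mL, or about 50 µM, and this organomercurial typically kills cultured cells at low micromolar concentrations over such an exposure. Serum will bind some, but is unlikely to protect against that much. Your saline controls contain none, so its toxicity would look like a benefit of encapsulation in all three runs.

Leave out the preservative, sterile-filter the liposomes and include an empty-liposome control. If you must test the existing stock, add thimerosal-only wells to confirm the cause of death.

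As written, expect the liposomal wells to read close to blank, with viability well below the free-drug group, because of the thimerosal. Without it, the order should reverse.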